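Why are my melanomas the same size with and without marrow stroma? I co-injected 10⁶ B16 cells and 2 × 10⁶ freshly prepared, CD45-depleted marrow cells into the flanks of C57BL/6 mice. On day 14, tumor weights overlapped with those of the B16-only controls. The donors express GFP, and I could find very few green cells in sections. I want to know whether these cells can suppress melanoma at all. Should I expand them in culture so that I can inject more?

Try 10⁵ fresh stromal cells with the same 10⁶ B16 cells. Your dose may be twenty times too high. Odd as it sounds, inhibition can be obvious at one stromal cell per ten melanoma cells, marginal at one to one, and gone at your two to one. Subpopulations might offset each other at high doses, but that is unproven.

The scarcity of green cells is no argument for injecting more. Stroma can dwindle to around one percent of the cells in a tumor within days and still leave it smaller at two weeks, which suggests that it acts early. Skip the expansion too, because simple CD45 depletion is enough and cultured cells would need their own titration.

The evidence for this dose pattern is narrow and other labs' results are mixed, so verify it by running ratios of 0, 0.1, 1, and 2 together, with roughly twelve mice each. Name 0.1 as your main test beforehand, keep your day 14 weighing, and confirm any benefit with a new preparation alongside an equal number of CD45-positive control cells.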